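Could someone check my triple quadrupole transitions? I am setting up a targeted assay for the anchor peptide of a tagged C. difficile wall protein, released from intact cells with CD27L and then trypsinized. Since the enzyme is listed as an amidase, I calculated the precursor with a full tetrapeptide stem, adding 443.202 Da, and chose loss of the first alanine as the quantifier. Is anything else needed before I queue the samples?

That assay could report little or no anchor when plenty is present. CD27L digests of intact cells can yield stems lacking L-Ala, leaving your precursor 71.037 Da too heavy.

Keep it, but prioritize +372.164 Da, most likely a stem beginning at D-Glu and ending in D-Ala. An untrimmed tripeptide weighs the same, so collect product-ion scans first. Losses of 129.043 and 89.048 Da, with y ions shifted by 243.122 Da, support the trimmed order. Losses of 71.037 and 200.080 Da support Ala first. Choose transitions from several agreeing ions that the protein's own residues cannot explain.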